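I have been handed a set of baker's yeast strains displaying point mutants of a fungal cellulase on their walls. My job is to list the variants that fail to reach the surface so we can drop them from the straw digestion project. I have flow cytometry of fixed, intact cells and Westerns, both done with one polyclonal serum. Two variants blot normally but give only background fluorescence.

I'll record those two as "not detected by this antibody". One substitution might hide the folded enzyme's few accessible epitopes, which denaturation would uncover on a blot. The evidence for this is thin and bacterial, so I need to check directly.

I'll tag the parent and variants away from the substitutions, confirm unchanged expression, and co-stain intact cells for tag and cellulase beside untagged and export-defective controls. Tag staining means a variant is displayed, however dark the serum leaves it. Before dropping any tag-negative variant, I'll also test protease accessibility and release.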